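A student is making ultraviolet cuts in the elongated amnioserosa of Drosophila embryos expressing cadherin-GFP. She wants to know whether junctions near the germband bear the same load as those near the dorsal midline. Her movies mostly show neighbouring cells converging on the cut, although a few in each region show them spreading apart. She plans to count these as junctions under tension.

**Why might her count mislead?**

Nuclei here often lie beneath junctions. Hitting one is associated with outward movement that resembles tension, although the mechanism is unknown. Cadherin alone cannot reveal these hits.

**What should she change?**

She should add histone-RFP, take stacks before and after firing, and choose sites clear of every cell's nucleus. She should score hits blind to direction and report them separately.

**When could she infer tension?**

She should compare deliberate cuts over and away from nuclei, and consider tension only if outward movement persists with nuclei spared.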